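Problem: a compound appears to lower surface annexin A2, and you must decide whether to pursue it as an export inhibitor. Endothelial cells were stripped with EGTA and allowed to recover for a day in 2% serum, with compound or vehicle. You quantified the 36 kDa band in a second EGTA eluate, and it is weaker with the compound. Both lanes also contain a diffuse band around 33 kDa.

Calling this reduced export could mistake extra cleavage for lower delivery, because the 36 kDa band omits clipped protein. Adding only a plasmin inhibitor will not settle the matter. Much of the 33 kDa material can arise from a chymotrypsin-like activity, probably in serum, and plasmin yields a similarly sized product. Whichever you leave uninhibited goes on cutting.

Repeat both treatments with 30 µM chymostatin, added fresh, and 0.66 µM α2-antiplasmin present throughout recovery. Include wells with each inhibitor alone and with neither. Probe with a C-terminal antibody on a gel that separates 30–36 kDa, using stripped-cell lysate to mark intact protein. Compare compound with vehicle only once the lower bands are very faint. If the difference disappears, cleavage is a likely explanation.

Protection can itself increase release of membrane-bound annexin A2. Spin the medium at 2,000×g for 5 minutes, spin that supernatant at 17,000×g for 30 minutes, and blot the pellet before judging export.

Only qualitative work in one endothelial line supports this remedy, so let your controls confirm it.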